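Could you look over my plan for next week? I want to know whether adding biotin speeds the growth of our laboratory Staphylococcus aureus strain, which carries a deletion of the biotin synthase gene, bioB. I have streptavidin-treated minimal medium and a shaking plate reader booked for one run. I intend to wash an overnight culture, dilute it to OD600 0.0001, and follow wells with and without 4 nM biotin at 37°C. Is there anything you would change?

Go ahead at 37°C. Temperature needs extra thought when a bacterium makes its own vitamin, because the benefit of a supply can vanish at the growth optimum. Reports of that effect are mixed, so such strains need checking at several temperatures. Your strain lacks bioB, however, and needs external biotin even at its optimum.

Read every 15 minutes, fit ln(blank-corrected OD) against time during exponential growth, and calculate doubling time as ln2/slope. Expect sustained growth only with biotin. If the unsupplemented wells keep growing, check for background biotin or carryover.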